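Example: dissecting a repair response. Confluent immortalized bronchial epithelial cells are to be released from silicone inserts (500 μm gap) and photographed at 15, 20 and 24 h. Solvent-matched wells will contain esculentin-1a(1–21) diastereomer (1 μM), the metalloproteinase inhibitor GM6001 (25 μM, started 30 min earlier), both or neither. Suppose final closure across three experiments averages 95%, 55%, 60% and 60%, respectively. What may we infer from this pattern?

Let's turn closure into speed. Each edge has 250 μm to cover, so over 24 h we get roughly 10 μm/h with peptide and about 6 μm/h in the other groups. Controls leave room to detect a change in either direction. The peptide adds 35 percentage points alone, but only 5 on top of GM6001.

Could a day in GM6001 simply be killing cells? To drag 95% down to 60%, toxicity would have to remove over a third of the closure, and we would expect inhibitor alone to fall from 60% to about 38%. We see 55%, so general toxicity is too small. Toxicity peculiar to the combination is possible, but unlikely with only 1 μM peptide and closure matching controls.

Could the inhibitor act too late or run out? At 25 μM it far exceeds its targets' abundance and typically nanomolar inhibition constants, and 30 minutes is ample to reach surface enzymes.

We can infer that the peptide's extra closure largely requires GM6001-sensitive metalloproteinase activity, while basal closure largely does not. Because GM6001 inhibits many MMPs and ADAMs, we haven't identified the enzyme or shown that the peptide activates it directly.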